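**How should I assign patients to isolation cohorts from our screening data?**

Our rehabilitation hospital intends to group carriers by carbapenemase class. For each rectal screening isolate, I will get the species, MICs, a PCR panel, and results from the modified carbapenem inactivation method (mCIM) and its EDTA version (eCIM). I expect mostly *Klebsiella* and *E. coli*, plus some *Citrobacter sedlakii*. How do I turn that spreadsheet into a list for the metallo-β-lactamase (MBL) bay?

**Best answer:** The usual rule sends everyone with a positive mCIM and eCIM to that bay, but it could put someone without an MBL beside real carriers. Meropenem-susceptible *C. sedlakii* with extra SED-1 gene copies can give both positives with no known carbapenemase. So many cells go into the tube that weak serine-enzyme activity drains the disk. SED-1 is probably responsible, though that is unconfirmed. Why EDTA widens the zone, and how many other strains behave this way, remain unsettled.

1. Assign the clear cases. A positive eCIM with NDM, VIM or IMP means an MBL. A positive mCIM and negative eCIM with only KPC means a serine carbapenemase.

2. List double positives without an MBL gene as unconfirmed, and keep those patients separately under precautions.

3. Review carbapenem and ceftazidime-avibactam MICs, but clear nobody on them. MBL producers can test susceptible to both, and PCR can miss variants such as IMP-27.

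4. At the same time, request two more mCIM tubes, one with an imipenem disk and one with imipenem-relebactam. Each takes a 1 µL loopful in 2 mL broth for four hours at 35°C, before the disks are plated on indicator *E. coli*. No cutoff is established, so run KPC, NDM and carbapenemase-negative controls.

5. Compare the zones. Going from none to around 15 mm with relebactam is enough to support a serine enzyme, although that could still be a carbapenemase like KPC. The test's reliability with low-MIC MBL producers is unproven.

6. Sequence when recovery is missing or ambiguous, or the isolate is otherwise unresolved. Search for both metallo and serine carbapenemases.

Add patients with sequence-confirmed MBLs to your MBL list regardless of MIC or PCR. Keep the remaining unconfirmed patients out of that bay, under precautions, until inhibitor tests or sequencing argue against an MBL and true serine carbapenemases are ruled out.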